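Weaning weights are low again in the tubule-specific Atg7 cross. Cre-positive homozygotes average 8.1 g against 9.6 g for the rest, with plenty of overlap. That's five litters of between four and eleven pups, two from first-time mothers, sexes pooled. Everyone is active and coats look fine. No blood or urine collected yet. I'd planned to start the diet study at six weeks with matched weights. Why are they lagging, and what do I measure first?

They may not be lagging because of genotype. Litters of four to eleven, first-time mothers and pooled sexes can easily produce a 1.5 g gap if more mutants landed in the big litters. First, compare each mutant with its same-sex littermates, or fit weight against genotype and sex with litter as a random effect. Include the earlier cohorts, and check that weaning ages match.

If the gap disappears, carry on. If it holds, the main candidates are tubular fluid or solute loss, Cre activity outside the kidney, and the Cre transgene itself. Tubular Atg7 loss is usually mild this young, so I wouldn't assume kidney failure.

In that case, start with spot urine for glucose, osmolality, protein, phosphate and creatinine, then serum BUN and bicarbonate. If those are normal, run deletion PCR on liver, gut, brain and bone. If your driver is γGT-Cre, include spine and look for curly tails, since it can recombine there while long bone tests negative. Small Cre-positive mice without two floxed alleles would implicate the transgene.

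Meanwhile, weigh twice weekly, check teeth and put moistened chow on the floor for everyone. Catching up by six weeks suggests a nursing or weaning effect. For future litters, standardize to six to eight pups by P3.

For the diet study, randomize within genotype, sex and litter, and use starting weight as a covariate. Picking weight-matched animals would select your least affected mutants.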